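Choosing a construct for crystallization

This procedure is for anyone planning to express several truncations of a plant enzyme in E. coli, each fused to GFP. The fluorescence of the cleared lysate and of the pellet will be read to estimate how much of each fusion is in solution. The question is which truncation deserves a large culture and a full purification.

Fluorescent proteins can glow in E. coli even when mostly insoluble, and hands-on experience is that sonicating can make them seem soluble. Findings vary among labs, and fusions may behave differently, so step 4 is required.

1. Grow matched replicates alongside empty vector and mEGFP, which reveal background and incomplete lysis.
2. Rock cells for 15 minutes in B-PER detergent, at 4 mL per gram of wet cells. Omit sonication, since it can carry aggregates into the supernatant.
3. Spin for 10 minutes at over 20,000 × g. Resuspend the pellet to the supernatant's volume so that readings are comparable, and calculate supernatant/(supernatant + pellet) from background-corrected fluorescence.
4. Halve cultures of a few fusions and mEGFP, and compare B-PER against sonication with identical spins, because detergent is not established as better. Resolve any gain from sonication by size-exclusion chromatography of both supernatants. More fluorescent aggregate favors B-PER, while more normal-sized fusion suggests incomplete detergent extraction.
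5. Keep the ranking tentative, since extracted protein may still be aggregated. Scale up the leading truncation that also passes size-exclusion chromatography.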